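**Choosing inactive controls**

Three HA epitopes on the tail of the human ion channel TRPM2 nearly erase its response to hydrogen peroxide. The channel still reaches the cell surface, so an expression check looks fine. The tag probably disturbs a neighbouring domain needed for opening.

An altered end can also create activity. In yeast screens for genes whose extra copies rescue a defect, a protein with an accidental vector-encoded tail can rescue when the normal one can't. A detection tag can do likewise, falsely confirming the hit. The mechanism is unknown.

In both cases, behaviour that depends on a few added residues gets credited to the native protein.

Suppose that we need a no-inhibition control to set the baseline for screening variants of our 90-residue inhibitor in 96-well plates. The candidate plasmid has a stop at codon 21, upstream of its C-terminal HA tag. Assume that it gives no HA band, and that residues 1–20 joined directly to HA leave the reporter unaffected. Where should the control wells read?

Like the tagged channel, the joined fragment may be misreporting its native counterpart. The control plasmid makes twenty residues with no tag, which the blot can't see. The yeast case shows that the direction isn't predictable in general, but limited evidence on this kind of inhibitor points to loss: the bare peptide can apparently inhibit fully while its fusion does nothing. The wells could read as low as wild type, spoiling every score based on them.

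Cutting back to one HA copy largely restores the channel, but one copy already lengthens this peptide by nearly half. Qualify the control without any tag:

1. List its possible products, including those from downstream in-frame starts.
2. Build a plasmid that makes none, using a stop at codon 2 and removing any such starts.
3. Run both on one plate with wild type and empty vector.
4. Calculate (null − candidate)/(null − wild type) from normalized signals.
5. Unless this is near zero, reject the candidate and set the baseline with the peptide-free plasmid.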